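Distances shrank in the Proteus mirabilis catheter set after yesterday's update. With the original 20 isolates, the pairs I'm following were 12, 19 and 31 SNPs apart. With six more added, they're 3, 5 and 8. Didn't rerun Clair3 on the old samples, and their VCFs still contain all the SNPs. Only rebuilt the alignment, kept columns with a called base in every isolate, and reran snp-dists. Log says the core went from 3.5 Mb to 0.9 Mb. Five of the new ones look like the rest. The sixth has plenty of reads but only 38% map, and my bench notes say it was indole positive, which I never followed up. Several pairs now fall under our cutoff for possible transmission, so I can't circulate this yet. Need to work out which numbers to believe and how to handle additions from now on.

The original 12, 19 and 31 are the numbers to believe. Requiring a base in every isolate let the poorly mapping one remove three quarters of the core, and the distances shrank in proportion. It probably isn't P. mirabilis, which is indole negative. P. vulgaris or a relative is likeliest, followed by a mixed culture.

I'll rebuild without it, expecting a core near 3.5 Mb and roughly the old distances, before reassessing transmission. If the core stays small, I'll check the other five for missing calls. Meanwhile, I'll restreak the suspect and identify it by MALDI-TOF or assembly ANI.

Future additions will need confirmed species identity and about 90% of the reference callable. I'll report core size with every matrix and investigate any drop above about 5% before circulating it.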